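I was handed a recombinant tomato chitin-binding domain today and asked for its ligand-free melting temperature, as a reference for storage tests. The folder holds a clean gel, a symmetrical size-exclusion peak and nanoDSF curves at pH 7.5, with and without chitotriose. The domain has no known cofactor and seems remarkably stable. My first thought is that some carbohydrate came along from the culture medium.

Nothing in this folder excludes stray metal. Even without being a metalloprotein, the domain could carry zinc that raises its melting temperature, so suspecting only carbohydrate is too narrow. I will keep half untreated and give protein, buffer and chitotriose separate one-hour treatments with buffer-equilibrated Chelex chelating resin at 50 mg/mL. After removing the resin and rechecking pH and concentration, I will melt both sets in triplicate. If a drop exceeds scatter, is matched by EDTA and reverses on adding metal back, I will report the treated baseline. Carbohydrate would need its own test.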